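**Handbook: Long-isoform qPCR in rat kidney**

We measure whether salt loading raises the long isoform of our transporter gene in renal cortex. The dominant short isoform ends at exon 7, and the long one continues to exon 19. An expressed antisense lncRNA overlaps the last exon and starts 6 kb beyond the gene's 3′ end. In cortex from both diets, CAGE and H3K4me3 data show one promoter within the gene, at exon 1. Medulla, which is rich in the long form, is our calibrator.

Use ordinary junction-spanning primers in the long isoform's distal exons. Such primers mislead when an antisense promoter inside a gene also drives a sense RNA that splices onto the remaining exons, as at Trdn in mouse heart. The forward primer then has to go upstream of that promoter. Here the antisense promoter lies beyond the gene, and sense transcription starts only at exon 1 on either diet, so the distal exons report the long form.

1. **Extract RNA, check its integrity and treat it with DNase.** Dissect consistently, because stray medulla would raise the long-isoform signal.
2. **Reverse transcribe equal amounts in one batch.** This keeps cDNA yields comparable. Include no-RT controls to reveal any signal from genomic DNA.
3. **Amplify across the junction of exons 16 and 17.** The short form lacks both, and a primer spanning the splice excludes unspliced RNA, including any antisense transcript that overruns its annotation.
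4. **Check the melt curve and sequence the product once.** This confirms that the primers amplify the intended junction.
5. **Run a dilution series.** Plot Cq against log10 input and calculate E = 10^(−1/slope), since assuming perfect doubling can distort fold changes.
6. **Run samples in triplicate, with medulla and a no-template control on each plate.** These link the plates and reveal contamination.
7. **Calculate Q = E^(medulla Cq − sample Cq).** Divide by the geometric mean Q of reference genes that are stable under salt loading, to correct for input.
8. **Compare diets using log-transformed values, one per rat.** Replicate wells reflect only technical variation.
9. **Run a western blot if the claim concerns protein.** More mRNA does not guarantee more transporter.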